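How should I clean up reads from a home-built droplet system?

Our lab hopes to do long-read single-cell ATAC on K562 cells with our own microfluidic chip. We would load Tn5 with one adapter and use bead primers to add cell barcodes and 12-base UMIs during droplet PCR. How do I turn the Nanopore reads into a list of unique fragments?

Most people would begin by discarding reads with the same UMI at each end, reasoning that independent priming could hardly produce them. That rule fails in GM12878 dscNanoATAC on MobiCube, where about 80% of dual-barcode reads match and the filter removes around half of everything usable.

Your chip and primers may behave differently, so start by keeping such reads and measure your own rate. Pull about 100,000 reads before applying any clipping cutoff, and compare end-to-end UMI agreement with agreement after shuffling UMIs inside each cell. The same effect would show up as a large excess over the shuffle, spread across many UMIs, on inserts that map once. Exclude any insert followed by its reverse complement.

To build the list, read the tags at both ends and discard reads with conflicting cell barcodes or no whitelist hit. Pass along same-UMI, different-UMI and one-barcode reads alike. Require a primary alignment, MAPQ of at least 30, and under 150 bases each of soft and hard clipping. Finally, merge reads that share a cell barcode and mapping coordinates.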